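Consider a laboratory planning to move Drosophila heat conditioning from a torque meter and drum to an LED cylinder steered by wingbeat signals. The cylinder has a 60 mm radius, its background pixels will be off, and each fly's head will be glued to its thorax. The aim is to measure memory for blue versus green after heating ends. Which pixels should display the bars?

Choosing pixel rows also chooses a region of the retina. Regions that serve about equally for telling stimuli apart need not serve equally in a memory task, so a display can pass every check of visibility and still be badly arranged.

Here the unlit pixels form a black surround, and the tempting rows are those level with the fly. In a conventional simulator, that combination can leave memory near zero while sparing discrimination and heat avoidance. The reason is unknown, so the same outcome with LEDs is a suspicion. Should it occur, the laboratory might reject a sound wingbeat system as unsuitable for learning.

The starting layout should center the bars 20° above the eye's equator. Height equals radius times the tangent of elevation, so bars spanning +10° to +30° occupy rows 10.6 to 34.6 mm above the eye. Make four, each 40° wide, and level each head as it is glued. Then test separate flies from −20° to +30° in 10° steps. Select the elevation by heat-off preference, (safe time − punished time)/total time, and confirm it with new flies.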